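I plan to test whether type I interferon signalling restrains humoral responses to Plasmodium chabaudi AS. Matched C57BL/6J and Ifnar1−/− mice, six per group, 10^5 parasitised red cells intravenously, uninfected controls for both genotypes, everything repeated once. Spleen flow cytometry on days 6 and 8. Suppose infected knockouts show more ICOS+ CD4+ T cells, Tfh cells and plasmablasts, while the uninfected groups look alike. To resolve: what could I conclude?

If this result misled you despite clean controls, the likeliest hidden step would be something that differed before infection but only showed on challenge. Knockouts have lacked tonic interferon signalling all their lives, and their dendritic cells or lymphocytes could respond differently even with normal resting counts. To overturn your reading, though, that history would have to produce most of the increase, with signalling during infection contributing little. These mice develop broadly normal lymphoid compartments, your uninfected groups argue against a head start, and blood-stage infection itself induces type I interferon while T cells are being primed. Lost signalling during infection is much the simpler explanation. Receptor-blocking antibody in wild types would establish the timing, but you don't need it to interpret the genotype comparison.

The other thing uninfected controls cannot see is antigen load. If knockouts carried substantially more parasites, they might make more Tfh cells and plasmablasts simply through stronger stimulation. Days 6 and 8 fall around the rise to peak parasitaemia, so tail smears are worth recording. However, type I interferon is not a major controller of this acute blood-stage infection, and both genotypes should already have abundant antigen. I would not expect a burden difference large enough, and in the right direction, to explain the pattern.

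You could therefore conclude that IFNAR1 signalling restrains early splenic CD4+ T cell activation and the Tfh and plasmablast responses to P. chabaudi AS, provided the increases hold as numbers per spleen. That supports your hypothesis at the cellular level. It does not identify the cell that senses the interferon or show that ICOS causes the effect. Extending the claim to antibody output or protection would take parasite-specific antibody titres and a longer parasitaemia course.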